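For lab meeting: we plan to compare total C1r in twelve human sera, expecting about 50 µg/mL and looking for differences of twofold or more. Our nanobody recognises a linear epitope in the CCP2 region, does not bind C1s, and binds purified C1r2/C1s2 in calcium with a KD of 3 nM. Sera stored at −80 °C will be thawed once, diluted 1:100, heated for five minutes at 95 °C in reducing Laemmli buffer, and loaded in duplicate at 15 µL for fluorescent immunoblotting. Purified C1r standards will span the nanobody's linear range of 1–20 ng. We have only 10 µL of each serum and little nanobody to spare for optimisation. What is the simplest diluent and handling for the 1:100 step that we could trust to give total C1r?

We might reach for PBS or calcium-containing saline, but C1r is a protease zymogen, so we should consider what it could do while waiting in the tube. Dilution lowers the concentration of C1 inhibitor without immediately separating the paired C1r molecules, which could allow autoactivation. EDTA is no sure protection, since it dismantles C1 and the freed C1r dimer can still activate itself.

Activation would matter because reduction then separates the heavy and light chains, taking signal away from the full-length band. C1 inhibitor also traps active C1r covalently, but through the light chain. Our CCP2 epitope is on the heavy chain, so we would expect signal near 55–60 kDa alongside proenzyme near 90 kDa.

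Do we need calcium for recognition? The affinity was measured in calcium, but CCP2 is not a calcium-binding domain, the epitope is linear, and boiling in SDS destroys the complex anyway. A native diluent therefore preserves nothing we need, whereas SDS and prompt heating should stop proteolysis and limit losses to plastic.

The loading also works. A final 1:100 dilution gives 0.5 ng/µL, and 15 µL × 0.5 ng/µL = 7.5 ng. Halving or doubling gives 3.75 or 15 ng, both within range. Albumin contributes roughly 0.4 µg/µL × 15 µL = 6 µg, a tolerable load, although it could distort the nearby heavy-chain band.

Let's put 2 µL of serum, freshly thawed on ice, straight into 198 µL of 1× reducing Laemmli buffer, mix and heat at once, treating the standards identically. As our one precaution, we should sum the full-length and heavy-chain signals, since some C1r may have activated before freezing. I expect mostly full-length protein and am fairly confident we will resolve twofold differences without spending nanobody on diluent trials.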